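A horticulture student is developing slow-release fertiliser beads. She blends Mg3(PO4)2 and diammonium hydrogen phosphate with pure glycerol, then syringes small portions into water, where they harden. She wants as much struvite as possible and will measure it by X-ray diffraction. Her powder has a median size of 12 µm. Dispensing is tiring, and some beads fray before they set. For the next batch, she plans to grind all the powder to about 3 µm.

**Question 1. What is her plan likely to do to the struvite content?**

It may remove most of it. Extra surface seems helpful, but her paste contains no water until some moves in to replace the glycerol. Fine powder is thought to hinder that exchange through tighter pores and a rapidly formed crust. This favours dittmarite, with one water of crystallisation, over struvite, with six. About the same share of powder may react while yielding a different hydrate, even in small beads. She should keep her present powder as the main ingredient.

**Question 2. How should she improve dispensing?**

She should mix two sizes. Uniformly fine powder can be harder to extrude, whereas a blend probably packs more closely and leaves more glycerol available for flow. She can wet-mill a little Mg3(PO4)2 in ethanol to 3–4 µm, dry it, and combine one part with three parts coarse powder.

She should compare this with the original at constant composition, such as 20% salt in the powder and 2.95 g of powder per millilitre of glycerol. The useful measures are plateau force in her own syringe and whether the beads stay intact. Fines help cohesion at some cost in struvite, so she should use only as much as handling requires.

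**Question 3. How can she verify her choice?**

She should immerse replicate beads for three and seven days, then obtain phase weight fractions by Rietveld refinement. Because bound water adds mass, she must compare conversion through magnesium:

P = struvite/245.4 + dittmarite/155.3 + newberyite/174.3

R = residual Mg3(PO4)2/262.9

Conversion = P/(P + 3R)

This neglects amorphous material. Similar conversion with less struvite means that the fines changed the product rather than the extent of reaction. Longer soaking may add struvite without clearing the dittmarite.

Support for this advice is limited to a bone-paste recipe at body temperature, so she should check at her own working temperature. She should also retest stored paste, which can stiffen and begin reacting in the syringe.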